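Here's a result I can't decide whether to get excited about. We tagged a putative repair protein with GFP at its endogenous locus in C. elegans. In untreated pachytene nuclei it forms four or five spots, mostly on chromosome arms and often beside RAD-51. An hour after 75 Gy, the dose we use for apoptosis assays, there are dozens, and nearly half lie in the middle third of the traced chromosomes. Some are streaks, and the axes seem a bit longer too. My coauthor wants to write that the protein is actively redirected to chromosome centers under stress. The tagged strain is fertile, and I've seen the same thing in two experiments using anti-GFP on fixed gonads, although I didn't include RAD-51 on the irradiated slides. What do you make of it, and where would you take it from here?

I'd be pleased that the protein responds to damage, but I wouldn't write "actively redirected." RAD-51 foci themselves can lose their arm bias at around 60 Gy, and by about 100 Gy they can favor the center while axes lengthen. A protein that simply follows repair sites could therefore give your pattern at 75 Gy. This shift may not hold in every lab, so you need RAD-51 on the same slides.

Nearly half is above the third expected by chance, but it may not survive proper statistics. Streaks could be merged spots or extended resection tracts, and either makes counting uncertain. If the axes lengthen unevenly, the middle third also no longer holds the same share of DNA.

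I'd take it in this order:

- Reanalyze your images blind, with a fixed rule for streaks. Calculate the central fraction per gonad, by both spot number and intensity, and compare it with random placement along the same axes.
- Repeat with RAD-51 and an axis marker at 0, 10, 20 and 75 Gy, fixing at one hour. Aim for five to ten gonads per condition in three experiments. This is the deciding test, because if your protein matches RAD-51's distribution, you don't need redirection to explain it. The lower doses should give spots you can resolve, with RAD-51 still favoring the arms.
- Include irradiated untagged worms to check anti-GFP specificity. Compare embryo survival after irradiation too, since fertility alone doesn't show that the tagged protein handles damage normally.
- Cross the tag into spo-11. Losing the spots and restoring them with about 10 Gy would show that they depend on breaks, and gives you a distribution free of endogenous ones.

When scoring overlap with RAD-51, rotate one channel within each nucleus as a chance control, because crowded foci often touch by accident.

If a central excess over RAD-51 persists at resolvable doses, get excited and run a time course to distinguish recruitment from longer retention. For now, you can write that the protein forms foci that increase in number and lose their arm bias after 75 Gy.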